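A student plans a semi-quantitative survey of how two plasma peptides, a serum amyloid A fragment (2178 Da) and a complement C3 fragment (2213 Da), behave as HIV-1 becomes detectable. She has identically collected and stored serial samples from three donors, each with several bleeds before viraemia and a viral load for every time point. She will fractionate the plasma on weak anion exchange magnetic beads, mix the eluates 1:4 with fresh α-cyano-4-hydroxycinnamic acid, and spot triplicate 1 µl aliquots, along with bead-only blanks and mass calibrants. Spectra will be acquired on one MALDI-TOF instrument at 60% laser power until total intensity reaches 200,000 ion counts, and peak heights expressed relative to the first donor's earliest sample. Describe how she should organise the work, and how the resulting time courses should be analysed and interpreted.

I start with what a peak height means here. Stopping at 200,000 counts effectively normalises each spectrum to its total signal, so each peptide is measured as a share of what ionises. If other species surged during viraemia, an unchanged peptide would appear to fall, and ion suppression could add to that. To fake a threefold change through normalisation alone, though, the total signal would have to shift about threefold, which should be conspicuous in the other peaks and the number of shots needed. I would expect it mainly to blur small changes, which a semi-quantitative survey can tolerate.

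I also wonder about fragments forming after collection, since plasma proteases remain active. Identical collection and storage make a handling artefact that tracks viraemia unlikely, provided she keeps thawing and bench times equal. A fragment can still reflect both precursor abundance and cleavage, so I would not equate it with intact SAA or C3.

I would have her process each donor's whole series together, in random order, with one bead lot and matrix preparation, and scatter the triplicates across the target among blanks and calibrants. The reference sample should appear on every plate. She should record shot counts, apply the same baseline subtraction and mass windows throughout, confirm that the blanks are clear at both masses, and average the triplicates. If either reference peak is near noise, its ratios will be unstable, and she should show the heights too.

The plan seems sound to me. She should plot each peptide for each donor alongside log viral load, aligned to first detectable RNA, and judge changes against that donor's pre-viraemic range. The common reference merely sets the scale. Changes well beyond that range, recurring across donors while unrelated peaks stay steady, would support an association with emerging viraemia. They would give direction and approximate timing in these three people, without establishing concentrations or which peptide is more abundant.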